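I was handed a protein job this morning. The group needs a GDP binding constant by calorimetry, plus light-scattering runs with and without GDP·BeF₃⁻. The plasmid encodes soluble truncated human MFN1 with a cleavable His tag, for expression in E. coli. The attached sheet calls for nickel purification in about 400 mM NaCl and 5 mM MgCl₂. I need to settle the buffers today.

Both measurements need vacant sites and unassembled protein, so could anything come along from the bacteria? That happens with truncated MFN2. It lets go of GDP roughly ten times more slowly than MFN1, and its dimers survive hydrolysis, so these buffers leave it occupied and mostly paired. For MFN2, I would drop magnesium until gel filtration and use 1 M NaCl through the nickel step, followed by 800 mM in dialysis.

This plasmid encodes MFN1, though, which comes through ordinary purification without that trouble. I will follow the sheet.

1. I will work at 4 °C and pH 7.5, keeping 400 mM NaCl, 5 mM MgCl₂ and 2.5 mM β-mercaptoethanol in every buffer ahead of the sizing column.
2. For lysis, I will use 50 mM HEPES with 30 mM imidazole, 1 mM PMSF and 1 µM DNase I.
3. I will bind the clarified extract to Ni-NTA, rinse in 20 mM HEPES with 30 mM imidazole, and elute at 300 mM imidazole.
4. The tag will come off during overnight dialysis without imidazole. Afterward I will take out the protease and pass the protein over nickel again.
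5. I will finish on the sizing column in 20 mM HEPES, 150 mM KCl and 5 mM MgCl₂. The light-scattering portion gets 1 mM DTT, and the calorimetry portion gets none.
6. My first titration will have 80 µM protein in the cell and 1–2 mM GDP, dissolved in matching buffer, in the syringe. A GDP-into-buffer run will give me the dilution heat.
7. For assembly, I will leave 50 µM protein with 500 µM GDP·BeF₃⁻ for two hours at room temperature, then compare its mass with that of an untreated sample.

That untreated run doubles as my routine quality check, where I expect a monomer near 50 kDa. I can make the usual buffers this afternoon.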